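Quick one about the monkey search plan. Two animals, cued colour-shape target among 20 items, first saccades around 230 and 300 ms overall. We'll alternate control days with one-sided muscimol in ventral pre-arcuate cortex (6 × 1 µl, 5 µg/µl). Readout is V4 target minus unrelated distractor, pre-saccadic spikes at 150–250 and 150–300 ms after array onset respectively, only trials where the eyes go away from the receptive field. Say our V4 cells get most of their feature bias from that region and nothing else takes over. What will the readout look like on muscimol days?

I'll picture myself as a V4 cell on the injected side. Over tens of minutes, muscimol quiets my prefrontal source, and it stays quiet for hours, covering the recording. The drug is too distant to reach me. The cue appears, the monkey waits, and the signal that normally primes me for that colour and shape is largely missing. When the array arrives, I still fire briskly, but at 150 ms I have little way of knowing whether my stimulus is the target.

Could my bias merely arrive after the window closes? Search will probably slow, so that deserves thought. But the bias would have to slip by most of the 100 or 150 ms window and then return near full strength. That requires a recovering source or a substitute, and the drug outlasts the task while, by assumption, nothing takes over. Later saccades actually let more of my window count before the eyes move. A small residual might come late, but it can't restore the missing majority.

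Could saccade planning supply a difference instead? The eyes go away from my receptive field in both conditions, so I get little spatial boost in either, and the spikes are counted before my stimulus shifts.

I therefore expect target minus unrelated distractor to be clearly positive on control days and to fall to a small fraction of that, probably near zero, on muscimol days in both animals. This applies to V4 on the injected side, with contralateral receptive fields, and the early visual response should remain largely intact.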